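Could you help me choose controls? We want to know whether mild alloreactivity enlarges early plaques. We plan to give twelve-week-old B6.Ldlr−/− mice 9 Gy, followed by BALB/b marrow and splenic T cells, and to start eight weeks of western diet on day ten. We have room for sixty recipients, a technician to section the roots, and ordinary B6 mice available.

Whichever control you choose, its blood system will be rebuilt from its donor. Whenever groups get their working cells from different sources, inherited differences become tangled with the treatment.

B6 donors would give your controls macrophages from a plaque-prone strain, while your test mice got theirs from a resistant one. That is probably why BALB/b grafts can leave smaller plaques than B6 grafts even when their T cells aggravate disease. You could end up calling a harmful response protective. Findings elsewhere are mixed, so check this in your colony.

Use four concurrent groups of about fifteen, subject to pilot data. Your primary comparison is five million BALB/b marrow cells with versus without five million BALB/b T cells, since marrow alone provokes little alloreactivity. Give the other two groups B6 marrow with or without B6 T cells, just to establish whether a T-cell effect depends on mismatch. Measure root and whole-aorta plaque, and inspect the marrow-only groups for a donor effect. Then test whether adding T cells increases plaque more with BALB/b donors than with B6.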